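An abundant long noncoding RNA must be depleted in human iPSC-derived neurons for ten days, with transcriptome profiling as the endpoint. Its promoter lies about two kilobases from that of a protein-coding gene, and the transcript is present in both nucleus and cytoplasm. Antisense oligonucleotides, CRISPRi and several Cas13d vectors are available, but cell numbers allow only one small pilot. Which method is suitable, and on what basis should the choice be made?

I would use gapmer antisense oligonucleotides. They act in both compartments, enter neurons without a vector, and last well in nondividing cells.

The deciding issue is which method's artefacts would least confuse the transcriptome. Cas13d risks collateral cleavage with abundant targets, while CRISPRi could directly repress the neighbouring promoter. Gapmers have off-targets too, but these mostly differ between sequences and can be recognised.

I would spend the pilot as follows:

- Test three or four gapmers and a chemistry-matched control by free uptake at about 1 and 3 µM, alongside untreated cells.
- Run the full ten days, replenishing at medium changes.
- Measure the lncRNA, its neighbour and a few stress and interferon genes by qPCR, and inspect neurites and survival.
- Confirm loss in both compartments by RNA FISH, which needs fewer cells than fractionation.

Choose sites well away from the 5′ end, since cleaving nascent RNA can terminate transcription and blur the distinction between RNA and locus effects.

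Take forward two nontoxic gapmers giving at least 70% depletion, ideally across three differentiations, and trust the changes they share. If both alter the neighbour, that may be real regulation.

If gapmers fail, CRISPRi is my fallback, provided the neighbour is unaffected. I would use Cas13d last, and only a high-fidelity version with RNA spike-ins added per cell.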